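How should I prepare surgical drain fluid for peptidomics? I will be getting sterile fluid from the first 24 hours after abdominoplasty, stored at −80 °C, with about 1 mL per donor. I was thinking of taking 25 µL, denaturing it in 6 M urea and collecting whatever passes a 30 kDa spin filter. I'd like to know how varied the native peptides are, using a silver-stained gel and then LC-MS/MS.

The change that matters most is to include 0.05% RapiGest before the spin. With urea as the only denaturant, this kind of fluid shows just a handful of bands and returns fewer peptides and proteins by LC-MS/MS. You could easily mistake that for low diversity in your donors.

Here is the whole preparation.

1. Take 100 µL of fluid. You have plenty, and 25 µL would cost you identifications.
2. Add 300 µL of freshly made 8 M urea in 10 mM Tris, pH 7.4, containing 0.2 mg of RapiGest. The resulting 400 µL is 6 M in urea and 0.05% in RapiGest.
3. Let it stand at room temperature for half an hour.
4. Transfer it to a rinsed 30 kDa regenerated cellulose unit and centrifuge at 14,000 g for another half hour.
5. Pass 100 µL of extraction buffer through the unit and combine both filtrates.
6. Run some on a 10–20% Tricine gel and stain with silver.
7. Acidify a separate portion, clean it up on StageTips and go to LC-MS/MS with no trypsin step. A few thousand peptides is a normal return.

If you can't get RapiGest, use 0.1% trifluoroacetic acid in its place. You will find a similar number of proteins and roughly a sixth fewer peptides. Make replicate preparations too, since two filtrates with matching lanes can have only about 60% of their identifications in common.

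Why the additives help is still an open question, and cleavage during preparation could supply some of the extras. To check, filter one donor's fluid in plain urea, in urea with RapiGest, and in urea with RapiGest after broad protease inhibitors. Load equal volumes next to an inhibitor-only blank. Enrichment that survives the inhibitors favours improved extraction.

Use RapiGest for every donor, and redo any thin urea-only lane with it before describing that fluid as low in peptides.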